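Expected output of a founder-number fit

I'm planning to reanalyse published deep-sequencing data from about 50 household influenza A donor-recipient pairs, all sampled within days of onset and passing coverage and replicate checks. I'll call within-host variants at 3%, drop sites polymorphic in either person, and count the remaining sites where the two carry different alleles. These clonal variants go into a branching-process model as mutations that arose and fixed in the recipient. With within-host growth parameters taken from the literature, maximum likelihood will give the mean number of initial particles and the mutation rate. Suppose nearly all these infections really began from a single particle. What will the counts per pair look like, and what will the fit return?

A new mutation becomes clonal only if every surviving lineage in the recipient carries it. With one founder, this can happen when the earliest replication passes through a single mutant descendant. With several successful founders it almost never does. The frequency of pairs with clonal variants therefore informs founder number, while the number of variants in those pairs informs mutation rate.

Even with one founder, rapid growth usually preserves the original sequence. Expect most pairs to have zero clonal variants, a handful to have one, and a few to have two or three. The fit should return about one founder per established infection. If it reports an underlying Poisson mean, that may be well below one, since exposures with no particles go unobserved. The mutation rate should be very roughly of order one per genome per infection cycle, with a wide interval.

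The 3% cutoff could let in a variant inherited from below detection in the donor, or one at 98% in the recipient. To overturn the answer, it would have to make single-founder infections resemble multiple-founder ones by erasing clonal differences. These errors mainly add differences, and a rare donor allele taking over is itself a sign of very few founders. They may raise the fitted mutation rate, which is best read as approximate, but the result will still be a bottleneck of about one particle.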